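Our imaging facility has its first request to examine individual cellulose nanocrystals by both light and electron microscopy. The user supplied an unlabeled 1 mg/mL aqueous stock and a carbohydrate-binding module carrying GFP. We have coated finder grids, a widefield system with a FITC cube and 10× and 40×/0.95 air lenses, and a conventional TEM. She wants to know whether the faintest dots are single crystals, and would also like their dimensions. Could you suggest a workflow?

Buy some plain food-grade gelatin, because mounting the crystals in it at 1% is what makes this work. Fluorescence has to precede the damaging electron beam. With water alone, you either dry first and lose much of the signal, or dry afterward and let the crystals migrate into heaps. Fiducials cannot correct that rearrangement. Gelatin keeps the crystals luminous, isolated and stationary, and you can still see them by TEM.

Here is the order I would follow.

1. Bring the stock to 0.002 mg/mL, a 500-fold dilution, with the GFP module present at 0.05 mg/mL. Allow 30 minutes at room temperature for binding.
2. Weigh together equal amounts of this mixture and 2% gelatin. Around 50 µL of each is plenty.
3. Incubate for 15 minutes in a 45 °C block, then let the tube come down to room temperature.
4. Load a Formvar/carbon finder grid with 5 µL and wick off the excess after 2 minutes.
5. Image right away with the FITC cube. Survey at 10×, then capture dots at 40× along with identifying landmarks. Work in the open squares, since the bars can add background.
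6. Wait until the grid is dry and navigate to the same squares in the TEM. Omit your usual washes and stain, which could dislodge the crystals.

Before interpreting a dot, make sure that its neighbors are arranged alike in both views. Then count its crystals in the electron image, since objects closer than roughly 200 nm merge optically. Use a more dilute sample for crowded fields, and blot more thoroughly for murky ones.

Prepare two further grids. One carries only gelatin, to check background. The other carries negatively stained crystals without gelatin. Compare dimensions, but report those from the stained grid, because gelatin preparations can give longer lengths.

Tell your user that the supporting evidence is sparse. Detection efficiency and alignment error are not established, so examine the agreement in several of her own fields.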